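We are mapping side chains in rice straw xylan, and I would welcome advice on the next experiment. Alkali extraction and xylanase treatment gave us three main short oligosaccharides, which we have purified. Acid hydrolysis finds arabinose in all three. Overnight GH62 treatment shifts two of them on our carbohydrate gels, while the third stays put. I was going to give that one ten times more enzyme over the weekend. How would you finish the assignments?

Put a fresh aliquot of the third fragment through a GH51 digest. An ordinary single arabinose can withstand GH62 if the adjoining xylose also has arabinose or glucuronic acid attached. Extra enzyme and a weekend may change nothing, whereas GH51 can cleave at such sites.

Run untreated, GH62 and GH51 lanes for all three fragments, and judge each shift against its own untreated lane. Include a known substrate with isolated arabinose to demonstrate activity. Add one with adjacent arabinoses too, because not every lab sees this difference and you need to know whether your enzymes show it.

If your first two fragments respond to both enzymes, they probably have isolated arabinose. If the third responds only to GH51, provisionally assign it neighbouring substitutions. If it resists both, suspect a cap, since you already know arabinose is present. Try a GH3 xylosidase that removes xylose caps, although crowding could make that test negative too.

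Finish by matching the fully debranched backbones to linear standards, and use tandem mass spectrometry or NMR to settle positions and linkages.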